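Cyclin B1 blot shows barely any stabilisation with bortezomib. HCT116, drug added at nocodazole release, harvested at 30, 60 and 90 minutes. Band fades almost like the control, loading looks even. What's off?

Most likely the bortezomib is acting too late. Cyclin B1 destruction can begin before inhibition is complete, especially at low nanomolar doses. Add 1 µM for the last 45 to 60 minutes in nocodazole, and keep it in the washes and release medium.

Next, suspect the stock, so use a fresh aliquot. Also check your harvest: arrested cells stay loosely attached, and discarding the medium selects for cells that have exited mitosis, even with equal loading. Pool floating and attached cells.

Reprobing your existing lysates for ubiquitin is the quickest test. No increase in the high molecular weight smear points to poor inhibition, while a strong early increase points to the harvest.

On the repeat, include time zero and 20 µM MG132. Cells should hold in metaphase, and if only MG132 works, replace the bortezomib.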